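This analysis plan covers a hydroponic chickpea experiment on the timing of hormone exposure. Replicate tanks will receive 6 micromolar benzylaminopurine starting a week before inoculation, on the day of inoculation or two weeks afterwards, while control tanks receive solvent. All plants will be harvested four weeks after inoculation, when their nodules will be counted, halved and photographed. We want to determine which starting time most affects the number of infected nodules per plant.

Infection will be scored microscopically in structures of every colour. Central sections will be stained with 0.05% toluidine blue at pH 4.4, and only those containing large central cells with dark purple interiors will count. Uninoculated hormone-treated tanks on each schedule will provide negative references.

The photographs cannot settle infection, because cytokinin-induced chickpea pseudonodules can develop peripheral vasculature and pink centres while remaining free of rhizobia. That colour emerges by about three to four weeks, so counting pink halves could inflate the earliest treatments most and create a false timing effect.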